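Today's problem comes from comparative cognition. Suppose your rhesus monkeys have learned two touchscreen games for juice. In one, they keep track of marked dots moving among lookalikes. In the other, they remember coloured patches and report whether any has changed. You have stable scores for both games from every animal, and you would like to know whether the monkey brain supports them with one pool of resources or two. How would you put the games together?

Most of you would show the colours, fill the wait with tracking, and test memory last. But think about what you've asked of the animal. The colours have to survive an entire second game, and that game may get priority. Memory drops, tracking holds, and you wrongly call tracking independent. That can happen even with matched difficulty and the tracking answer given first.

So here is what matters most: the games start together, they are probed together, and only afterwards does the animal discover which one counts.

First tune speed and patch number for each subject, because an easy game leaves slack that hides costs. Use about 50 broadly spread trials and 50 near threshold per game. Aim at 70% correct, expecting about 75% with practice.

Now put up the patches and ringed targets at once, for about 1.2 seconds. Take away the rings, turn the patches white, and leave them still while the dots move for several seconds. Keep everything at least 2.5 degrees apart. Freeze the dots, ring one, and bring back the colours at that same moment. Half the time the dot is a target, and half the time one colour is new. Then give a learned symbol that requests one answer, chosen at random. You never collect two, since the first can disturb the second.

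For baselines, use identical displays and signal which set to ignore. Gather roughly 250 answers per game and load, and fit each animal's logistic regression with task, load and their interaction. Your cost is single-task log odds minus dual-task log odds, where log odds means ln[p/(1−p)].

Check for ceiling performance and for animals that contradict the average. If just one game suffers, suspect timing or priority. If both do, the competition might still lie in encoding. And these settings come from a handful of humans, so check in pilot sessions that they suit monkeys.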